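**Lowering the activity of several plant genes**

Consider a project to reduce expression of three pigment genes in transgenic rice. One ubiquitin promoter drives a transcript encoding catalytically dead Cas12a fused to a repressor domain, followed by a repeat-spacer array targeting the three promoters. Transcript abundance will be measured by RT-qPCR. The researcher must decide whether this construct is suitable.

Compact arrays and shared transcripts can fall short when stable rice plants must carry mutations in both alleles of several genes. That goal calls for a dedicated Pol II guide cassette with hammerhead and HDV ribozymes around each crRNA. Here, however, the enzyme is a repressor and no allele needs cutting. Single-transcript designs are effective for repression, so build the construct as drawn. Because outcomes vary between laboratories, confirm knockdown of each gene in several independent lines against a non-targeting control.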